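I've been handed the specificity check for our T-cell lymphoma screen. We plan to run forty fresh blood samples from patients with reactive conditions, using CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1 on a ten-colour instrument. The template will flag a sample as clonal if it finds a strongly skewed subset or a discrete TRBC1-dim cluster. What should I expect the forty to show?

The two flags rest on different evidence. Skew says that one of two types predominates. Dimness says only that some cells give a partial signal with a single probe. Without a probe for the other type, a partial signal can't distinguish a uniform population with little target from a mixed one that stains oddly.

That logic doesn't tell me how often it matters, but for TRBC1 it is known to be common. Spurious dim subsets appear in benign as well as malignant specimens, in CD4+ and CD8+ cells, and their cause is unknown. I should expect several false flags, although the evidence is too narrow to predict our rate. A few samples may also hold real small clones. It would be tempting to explain every flag as a clone of uncertain significance, and so conceal the template's error.

I'll change the dim flag before we start, because it can't support that diagnosis. It will give the subset's percentage of lymphocytes and state that the pattern may be artefactual and is indeterminate for clonality. Each such sample will get a tube with both TRBC1 and TRBC2, with at least 200 suspect αβ cells gated on the other markers. After verifying the limits locally, I'll accept restriction only where the TRBC2:TRBC1 ratio is below 0.18 or above 5.7.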